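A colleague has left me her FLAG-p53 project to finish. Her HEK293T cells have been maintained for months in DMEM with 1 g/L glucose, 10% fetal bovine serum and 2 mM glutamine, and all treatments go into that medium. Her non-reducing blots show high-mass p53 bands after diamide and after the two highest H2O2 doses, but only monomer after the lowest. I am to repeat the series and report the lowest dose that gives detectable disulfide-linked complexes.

Most people would simply repeat the titration in the existing medium and read the detection threshold off the blot. Is there any reason not to?

A blank peroxide lane can mislead when cells have been raised in 4.5 g/L glucose. Such cells can show almost no p53 complexes, even when treated in PBS, probably because ample NADPH keeps their disulfide-reducing systems running. The evidence for that is limited, but it concerns this very protein and cell line. Her cells, however, have lived at 1 g/L for months and are treated at 1 g/L. That cause is absent, so I will go ahead as planned.

1. I will plate and transfect the cells in their present medium.
2. I will repeat her peroxide doses alongside an untreated dish and a dish given 200 µM diamide. I will harvest early, at about 15 minutes, when the diamide complexes should be near their peak.
3. Before lysis, I will block free thiols with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C. The lysis buffer will contain 100 mM iodoacetamide, so that new disulfides do not form in the tube.
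4. I will immunoprecipitate through the FLAG tag, because the oxidized share of p53 may be small.
5. I will divide each eluate, reduce one half and blot both. Discrete upper bands count if they exceed the untreated background and collapse to monomer with reductant.
6. I will repeat the series on independent cultures, checking that p53 recovery is similar across lanes.

If the bottom dose again gives only monomer while the controls behave, I will take that at face value: it produces no detectable complexes at this time point. My report will give the lowest dose that reproducibly does, along with the exposure time and medium composition.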